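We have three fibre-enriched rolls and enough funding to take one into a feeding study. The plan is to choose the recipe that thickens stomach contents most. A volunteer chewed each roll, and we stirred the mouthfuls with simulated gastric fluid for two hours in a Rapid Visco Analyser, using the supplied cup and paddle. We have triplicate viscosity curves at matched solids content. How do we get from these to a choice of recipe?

Before choosing, rerun the rolls with three plastic baffles, each 1 × 1 × 50 mm, fixed vertically to the cup wall 120° apart, keeping the standard paddle.

The reason follows from how the curves arise. The instrument converts paddle torque into viscosity, which represents the digest only if the contents are mixed. Chewing produces a cohesive lump, and breaking it requires opposing forces. The paddle supplies one, but thin liquid and a smooth wall offer little resistance, so the lump can simply travel around. Your ranking could therefore reflect which bolus stayed intact. The error's size and direction are unknown, so no correction factor is available.

Baffles supply the opposing force and narrow the gap to about 1 mm. Fragments catching there should produce brief spikes, giving a qualitative record of disintegration above the viscosity baseline.

Choose by the final baseline, treating values as comparative because the geometry has changed. Viscosity alone will not predict glucose release. Evidence for this arrangement is limited, so first confirm that the paddle turns freely and carries no lump.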